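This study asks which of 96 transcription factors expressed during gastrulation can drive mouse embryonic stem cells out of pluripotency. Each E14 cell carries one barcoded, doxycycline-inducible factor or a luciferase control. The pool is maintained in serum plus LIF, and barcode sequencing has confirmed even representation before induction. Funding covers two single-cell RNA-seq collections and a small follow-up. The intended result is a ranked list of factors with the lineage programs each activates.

**Primary sample.** Hits will be called from cells collected about 24 hours after induction. Strong factors have already reshaped expression by then, despite LIF. Their cells subsequently lose ground through slower division and increased death, so a primary sample at three days or later would selectively miss them. Relative abundance follows approximately exp(−Δr × t), with Δr the net growth deficit. At one lost doubling daily, half remains on day 1 and an eighth on day 3.

**Timing check.** Because support for this schedule comes from limited work in one cell background, we will first induce several known strong and weak factors individually. Markers, cell numbers, and death will be recorded at 12, 24, 48, and 72 hours. The earliest clear response will fix the final collection time.

**Secondary sample.** A collection near 72 hours will add slower factors. It will never cancel an early hit. Any depletion of SSEA-1-positive cells will be treated as unvalidated and accompanied by unsorted controls.

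**Scoring.** We will exclude the 96 screened genes and calculate 50 principal components. Each cell will receive the score (d − mean)/SD, where d is its distance from the luciferase centroid at that harvest, and the mean and SD describe the luciferase cells' distances. Factors will be compared with luciferase by Mann–Whitney test at adjusted P < 0.01. We will repeat this on pluripotency and lineage gene sets and examine the direction of change separately.

**Reporting.** Every score will appear with its cell count, since a factor can be detected yet too rare to test. Declining factors will be retested individually, and their disappearance will not be interpreted as reversion.

**Commitment.** Early signatures will be described as incipient programs. Leading factors will be induced separately for one or three days, released from doxycycline, and profiled on day 7.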